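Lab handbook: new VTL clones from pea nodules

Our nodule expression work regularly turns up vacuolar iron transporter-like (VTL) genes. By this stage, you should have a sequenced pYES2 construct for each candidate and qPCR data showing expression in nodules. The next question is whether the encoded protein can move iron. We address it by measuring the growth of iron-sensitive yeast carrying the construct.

1. **Use DY150 Δccc1, a W303 derivative.** The BY4741 collection mutant can hide VTL rescue entirely, however many transformants you examine.
2. Prepare matching controls: empty vector in both DY150 and its mutant, and Arabidopsis VIT1 in the mutant. Include a known rescuing VTL when available, because VIT1 does not establish sensitivity to weak activity.
3. Spot fivefold dilutions on synthetic medium with and without 5 mM FeSO4. Use galactose to induce expression and omit uracil to retain the plasmid.
4. Require universal growth without added iron, so that general sickness is excluded. Titrate the iron if it fails to separate positive controls from the empty-vector mutant.
5. Score against that mutant, because rescue can be partial.
6. **Repeat every BY4741 negative in DY150 before interpreting it.** The evidence behind this rule is limited, so record both outcomes.
7. After a DY150 negative, lower the iron and check protein accumulation and localisation, since yeast may miss activity present in pea.
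8. Report rescue as supporting cytosolic iron removal, because growth establishes neither destination nor metal specificity.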